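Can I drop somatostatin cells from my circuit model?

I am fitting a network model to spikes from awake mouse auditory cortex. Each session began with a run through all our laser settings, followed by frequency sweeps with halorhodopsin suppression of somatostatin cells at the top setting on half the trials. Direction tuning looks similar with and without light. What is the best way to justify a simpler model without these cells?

Most people would fit both models and keep the smaller one if it predicts equally well. Here, both might be describing altered cortex. Heavy interneuron silencing can wipe out sound responses and cause irreversible bursting. If your opening laser run disrupted the recurrent activity these cells normally restrain, they could look dispensable, since your control trials came afterward too.

Before fitting, find recordings that predate all illumination. Compare their firing rates, burstiness and sound responses with light-off data just after calibration and at the end. Do check, because the lasting change is one lab's unquantified observation, other labs' experiences differ, and a bright laser need not silence strongly.

If activity shifted persistently, or no early baseline exists, your null is unresolved. Record again, preferably in unexposed mice. Take a baseline, raise brief pulses from dim without sound, and keep the first level that clearly increases spontaneous firing, aiming for a 25–100% rise. Confirm that light-off activity held steady, then fit. Even then, a null under partial suppression cannot exclude a contribution.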